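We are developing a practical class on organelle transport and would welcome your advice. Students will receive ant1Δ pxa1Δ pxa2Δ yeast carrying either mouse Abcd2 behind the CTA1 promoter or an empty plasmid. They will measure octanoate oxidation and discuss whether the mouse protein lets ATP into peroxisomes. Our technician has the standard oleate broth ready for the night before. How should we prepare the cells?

Replace that broth with medium containing 2% ethanol, leaving out fatty acids and Tween 80. Grow both strains overnight at 28°C and wash them in saline. They will retain sufficient β-oxidation for students to compare their rates.

Yeast turn oleate into oleoyl-CoA, a good substrate of human ABCD2 that appears to compete with ATP. The mouse protein may behave likewise, leaving your class with a false negative. That mechanism rests on indirect evidence, so rehearse with and without added oleate and see whether it narrows the gap between the strains.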